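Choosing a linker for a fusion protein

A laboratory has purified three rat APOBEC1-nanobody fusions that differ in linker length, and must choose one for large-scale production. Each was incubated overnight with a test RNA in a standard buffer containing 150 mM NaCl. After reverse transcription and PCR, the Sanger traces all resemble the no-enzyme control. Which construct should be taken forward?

These traces cannot rank the linkers, because physiological salt can silence a good preparation. Even 75 mM NaCl, or cooling to 25 °C, can make editing undetectable. Repeat overnight at 37 °C with 1.2 µM enzyme, 0.1 µM RNA and about 20 mM final NaCl, counting salt from the protein stocks. Then compare T/(C+T) at the same cytosines, expecting only about a quarter conversion from an active fusion. Because laboratories report mixed results, test each construct at 20, 50, 75 and 150 mM before choosing.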